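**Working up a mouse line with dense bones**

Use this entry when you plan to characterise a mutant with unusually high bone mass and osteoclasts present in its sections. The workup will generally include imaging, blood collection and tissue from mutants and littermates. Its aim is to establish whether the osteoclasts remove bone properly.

Most people reach first for serum CTX. However, globally Snx10-deficient mice can show roughly 2.5 times normal CTX with osteoclasts that remove almost no mineral in culture. Hands-on experience finds the same disagreement in Ae2, Clc-7 and cathepsin K mutants. Check any new line, even one without rickets.

1. Measure CTX in about six mutants and six wild-type littermates, for comparison with their cells. Avoid relying on a TRAcP 5b ratio, because the defect might also reduce TRAP secretion.
2. Isolate precursors. When bone fills the marrow cavity, use spleen for both genotypes so that the sources match.
3. Differentiate equal numbers on bone slices, which test collagen digestion as well as mineral removal.
4. Compare pit volume per osteoclast, the deciding measure of function. Repeat if controls barely resorb, since that run cannot reveal a defect.
5. If pits are normal, interpret CTX only with histology, because resorption could still fail in vivo.
6. If osteoclasts develop but resorb poorly, report a functional defect regardless of CTX.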